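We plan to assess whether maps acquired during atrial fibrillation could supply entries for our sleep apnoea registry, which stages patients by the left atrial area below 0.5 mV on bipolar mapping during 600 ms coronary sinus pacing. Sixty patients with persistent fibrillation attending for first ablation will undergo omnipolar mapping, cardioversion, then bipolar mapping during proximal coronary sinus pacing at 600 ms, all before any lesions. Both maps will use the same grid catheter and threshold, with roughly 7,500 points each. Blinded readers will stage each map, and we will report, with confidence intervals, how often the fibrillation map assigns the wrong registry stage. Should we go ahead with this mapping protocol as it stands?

The most obvious concern is that your two maps differ in both rhythm and recording method. Fibrillation tends to lower voltage, while omnipolar processing tends to raise it by reducing dependence on wavefront direction, and you will be unable to separate those effects. However, you are asking whether an omnipolar fibrillation map can stand in for the registry measurement. Their combined effect is exactly the error you need to measure, and your comparator reproduces the registry's pacing conditions and threshold. Likewise, if 0.5 mV transfers poorly to fibrillation, that will appear as misclassification and be a useful result.

The fixed order means that every paced map follows a recent cardioversion, when the atrium may not have fully recovered. But patients in persistent fibrillation would ordinarily need cardioversion to obtain a registry map anyway, so this reflects the measurement you hope to replace. Some will not hold an organised rhythm long enough for mapping. They have no reference stage under the registry's own definition, so their loss limits the result to patients who can be staged without invalidating the paired comparisons.

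Cardioversion can also shift the geometry, which would matter for matching individual points but matters much less when each map is staged on its own low-voltage area. The shared catheter and similarly dense sampling make unequal coverage an unlikely source of major disagreement. Mapping before any lesions excludes ablation injury, and blinding prevents one reading from influencing the other.

That leaves precision. Sixty pairs give a 95% interval of about ten percentage points either side of a 20% error rate, and about thirteen at worst, widening slightly if a few patients cannot be paced. That is enough to distinguish a promising substitute from a poor one, and your intervals will show whether the result is borderline.

None of these risks seriously threatens the question you have posed. Go ahead with the protocol as it stands.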